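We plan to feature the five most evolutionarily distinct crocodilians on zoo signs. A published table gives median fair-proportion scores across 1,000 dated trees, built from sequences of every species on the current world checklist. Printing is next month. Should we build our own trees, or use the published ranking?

With any ready-made table, I ask whether some numbers were carried over from different cases, bringing their assumptions along. Ordinary gene-delivery doses, for example, produce too many vessel lesions in a newborn mouse model, probably because they were chosen to reach many cells.

In distinctiveness tables, the risk comes from scores imputed for species missing from the tree. These can run high or low by method, so they shouldn't compete equally with tree-derived scores. Evidence is mixed, and you should check tables containing them by recalculation.

Your table has no missing species, so nothing was imputed. Every score already comes from complete dated trees. Use the published ranking and send its top five to the printer.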